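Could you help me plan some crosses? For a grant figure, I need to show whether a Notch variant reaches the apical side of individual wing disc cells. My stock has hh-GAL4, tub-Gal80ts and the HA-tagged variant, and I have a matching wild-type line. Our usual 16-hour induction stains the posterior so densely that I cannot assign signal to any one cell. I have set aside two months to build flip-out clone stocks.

Try your existing stocks first, because brief induction can provide isolated cells without clones. Move larvae from 18 °C to 29 °C for just two hours. Although a blank disc seems likely so early, expect scattered HA-positive posterior cells among unlabelled neighbours. Take high-magnification, full-depth stacks, since the new Notch sits in perinuclear endoplasmic reticulum puncta, which Calnexin can confirm. Return siblings to 18 °C and fix hourly, expecting wild type at the apical membrane after about two hours. The timing is only qualitatively established, so shorten induction if cells merge and lengthen it if none appear.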